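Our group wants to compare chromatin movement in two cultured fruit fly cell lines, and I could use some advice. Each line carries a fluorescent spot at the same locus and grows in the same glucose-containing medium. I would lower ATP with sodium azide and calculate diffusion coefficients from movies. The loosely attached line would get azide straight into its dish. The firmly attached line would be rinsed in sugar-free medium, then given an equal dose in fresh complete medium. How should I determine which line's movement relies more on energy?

The usual approach is to match the dose and compare the slowing, but here that confounds cell line with delivery. In glucose-grown budding yeast, 0.02% azide added directly slows the GFA1 messenger RNA particle and POA1 chromosome locus about twice as much as it does after a sugar-free wash. This is not established for fly cells. If they behave similarly, your loosely attached line could look more sensitive simply because it skipped the rinse.

Use one delivery for both lines, each with a no-azide control handled identically. Before comparing any results across the two procedures, check them in each line:

1. Split one growing culture four ways: direct azide, direct mock addition, rinse followed by azide, and rinse followed by no azide.
2. Match dose, cell density and medium pH, using a pH that suits fly cells.
3. After 30 minutes, image the locus every 0.5 seconds for a minute.
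4. Fit the effective diffusion coefficient, K. For each procedure, calculate slowing as 1 − K(treated)/K(control), using its own control.
5. If slowing agrees, either procedure will serve for that reporter under those conditions. If it differs, keep to one. Before naming a cause, measure ATP with a luciferase assay, internal pH with the calibrated fluorescent sensor pHluorin, and cell volume.

Slowing alone will not prove reliance on ATP, since acidifying or shrinking yeast can slow particles with little ATP loss.

The scientist asks, "Do we actually know why the yeast respond so differently?"

The expert replies, "The cause is unsettled. The two procedures acidify the yeast interior very differently, which may explain it, but pH could merely reflect differences in azide uptake or shrinkage. You don't need that answer to start. Since one line attaches poorly, add azide directly to both, and write down exactly how you did it."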